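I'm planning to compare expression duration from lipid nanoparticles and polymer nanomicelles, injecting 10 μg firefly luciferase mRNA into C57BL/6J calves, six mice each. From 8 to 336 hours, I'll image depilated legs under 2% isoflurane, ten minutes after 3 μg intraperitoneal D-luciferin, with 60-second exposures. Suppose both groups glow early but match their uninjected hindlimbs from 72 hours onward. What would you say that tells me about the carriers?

I'll check the amounts first, because reaching background only means that the light has fallen below detection. The usual D-luciferin dose is about 150 mg/kg, or 3 mg for a 20 g mouse. Your 3 μg is a thousandth of that. It comes to about 10 nmol, which spread through roughly 15 mL of body water gives less than 1 μM, before allowing for clearance and limited entry into muscle. Luciferase needs several micromolar or more for half-maximal activity, and considerably more outside the cell when it is working in intact tissue. I would therefore expect roughly a hundred- to a thousandfold less light than normal.

A 10 μg mRNA dose could make enough enzyme to glow early even so, which would make the assay seem to be working. But that loss of sensitivity removes about seven to ten halvings from the measurable decline. If expression halves roughly daily, the signal could disappear a week or more early. Depilation and a 60-second exposure cannot recover that much.

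Could the comparison survive because both groups are equally handicapped? Early signals may still give a rough ranking, but duration depends on the dim tail. One carrier could stop expressing by day three while the other continues at a modest level for two weeks, and both would match the uninjected legs. Those legs define the background without showing how much expression is hidden beneath it.

I'd say the result shows that both carriers deliver translatable mRNA, but it does not show that expression ends by 72 hours or lasts equally long. The shared disappearance most likely reflects too little substrate. Check whether 3 μg is a unit error, use about 150 mg/kg, and confirm when the signal peaks after injection before running the full course to 336 hours.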